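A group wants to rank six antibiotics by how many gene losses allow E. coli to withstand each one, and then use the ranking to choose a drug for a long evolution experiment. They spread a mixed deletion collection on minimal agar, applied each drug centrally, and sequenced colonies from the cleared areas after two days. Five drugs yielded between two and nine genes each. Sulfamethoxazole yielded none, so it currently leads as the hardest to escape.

The only zero belongs to the only sulfonamide, and it was recorded on day two. Consider how a count arises.

A cell dividing with doubling time d becomes a visible colony of N cells at time t = lag + d × log₂N. Visibility takes on the order of a million cells, or twenty doublings. Ignoring lag, a 48-hour reading therefore detects only mutants with d below about 2.4 hours inside the zone. A partly inhibited mutant with an illustrative d of seven hours needs about six days. The lawn meets little drug and finishes regardless. Plating more cells adds founders without shortening t.

Each gene count thus includes only mutants with t below the scoring time. Two days generally suffices for other classes, but sulfonamide-resistant colonies can need a week, so this zero cannot be ranked.

Repeat sulfamethoxazole for seven days beside parent-only plates. Count genes found in at least two separate colonies, confirm them with equally long retests, and then rank. Seven days is a working figure, so check that the excess over controls has levelled off.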